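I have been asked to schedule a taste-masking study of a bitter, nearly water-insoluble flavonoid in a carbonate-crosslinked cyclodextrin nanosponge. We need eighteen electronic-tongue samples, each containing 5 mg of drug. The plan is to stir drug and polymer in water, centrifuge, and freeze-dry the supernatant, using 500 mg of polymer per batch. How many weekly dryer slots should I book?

The count depends on loading, and our loading liquid is one that the cargo hardly dissolves in. An insoluble carrier can probably take up only what is in solution, however strongly that liquid promotes binding. Keeping only the liquid afterwards also loses whatever carrier sinks.

Here water would restrict the flavonoid supply, and the centrifuge would remove loaded particles. If loading were 2% of carrier mass, my 90 mg of drug would need nine batches even with perfect recovery. I could be booking two months unnecessarily.

A concentrated ethanol soak followed by filtration can raise loading roughly tenfold over this plan and needs no freeze-dryer. That figure isn't established for our drug, so the first week goes to a pilot. After confirming that the polymer tolerates absolute ethanol, I'll stir 5 mg/mL of it in 10 mg/mL dissolved drug for 48 hours in darkness, filter, and allow three days' drying at 25 °C. Water and 50% ethanol will run alongside, cleared of undissolved drug before the polymer goes in and also filtered afterwards, and I'll check every product for free crystals, which would inflate the assay. I'll set the batch count from the best assayed loading, allowing for about 90% of the drug staying in the ethanol filtrate.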